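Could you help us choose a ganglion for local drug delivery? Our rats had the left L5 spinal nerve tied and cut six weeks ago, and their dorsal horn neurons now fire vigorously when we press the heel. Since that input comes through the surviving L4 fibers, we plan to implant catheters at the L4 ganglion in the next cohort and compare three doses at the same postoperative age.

First establish which ganglion carries the input. Cut L5 axons can bypass a tight ligature, often as a translucent strand, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. An L4 catheter might therefore miss part of your signal.

In six-week rats, inspect the knot's ventral side under magnification. Record heel responses, cut the stump and all regrowth at the original injury, and record again. Finally, confirm that sciatic stimulation no longer activates L5 dorsal root filaments. What remains is spared input. Interpret any decrease cautiously, because re-cutting can also silence spontaneous L5 firing and alter spinal excitability.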